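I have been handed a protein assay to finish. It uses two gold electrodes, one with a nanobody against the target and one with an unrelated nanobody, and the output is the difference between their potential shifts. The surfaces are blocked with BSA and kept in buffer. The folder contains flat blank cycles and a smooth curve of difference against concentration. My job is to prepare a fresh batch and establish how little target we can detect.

Ordinarily I would trust the flat blanks and subtract, but those blanks never tested the control against sample protein. Even a BSA-blocked nanobody surface can climb in potential after meeting proteins that leave no retained mass. With binding worth perhaps ten millivolts, a climb of a few could noticeably enlarge a negative response or shrink a positive one. I need to see the two channels separately.

My main change will be storage. Every new electrode will spend the night at 4 °C in 1× PBS containing 10 nM lysozyme. After a PBS rinse and 15 minutes in room-temperature blank buffer, I will rinse and record baselines in 0.001× PBS. Samples will get 15 minutes at physiological salt, followed by the same rinse and reading.

The mechanism is unknown and the recipe may not transfer. I will therefore test treated and untreated spare controls with target-free matrix and every target concentration, looking for shifts within blank scatter. Treated sensors must still detect target and disregard unrelated proteins. My cutoff will sit three standard deviations past the mean of protein-exposed controls, toward binding.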